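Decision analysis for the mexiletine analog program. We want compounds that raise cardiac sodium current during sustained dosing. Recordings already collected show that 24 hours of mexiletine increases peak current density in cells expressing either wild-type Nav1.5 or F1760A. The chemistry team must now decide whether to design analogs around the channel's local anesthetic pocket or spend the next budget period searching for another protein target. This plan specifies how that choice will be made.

The decision will wait for Y1767A recordings. Our F1760A data do not justify leaving the pocket, because that residue governs acute block and is dispensable for mexiletine's chronic enhancement. The enhancement does require Y1767. Skipping this mutant could send us looking for a second target unnecessarily.

We will run all three constructs concurrently, allocating each transfection to both vehicle and 100 µM mexiletine for 24 hours. Following washout, peaks will be measured with external sodium near 15 mM and full availability demonstrated at approximately −140 mV. We define R as treated density divided by vehicle density and will compare constructs by their interaction with treatment, nesting cells within transfections.

Pocket-based chemistry will proceed if wild-type R exceeds one, Y1767A R is near one, and the interaction supports a difference. Clearly preserved enhancement in both mutants will favor a broader search. Wide confidence intervals will trigger further recording.

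Any commitment will be provisional, because a folding or gating defect could mimic lost binding. Docking centered on Y1767 cannot independently validate the choice, and each lead analog will be retested.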